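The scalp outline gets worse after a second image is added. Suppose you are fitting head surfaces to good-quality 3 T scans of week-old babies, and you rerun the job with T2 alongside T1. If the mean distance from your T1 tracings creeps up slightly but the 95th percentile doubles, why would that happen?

Adding T2 can degrade a neonatal scalp fit in patches, which averaging dilutes. The reason is unknown. Fainter scalp contrast on T2 might draw the surface away, or T1 tracings might penalise any mismatch between the images.

Return to T1 alone. For local accuracy, threshold it at the value maximising w0 × w1 × (m0 − m1)², where w and m are each class's voxel fraction and mean intensity. This can reduce the worst error well below that of T1-only fitting, but compare both outlines on your scans. Restore T2 only if, with alignment confirmed, it helps against tracings on both contrasts.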